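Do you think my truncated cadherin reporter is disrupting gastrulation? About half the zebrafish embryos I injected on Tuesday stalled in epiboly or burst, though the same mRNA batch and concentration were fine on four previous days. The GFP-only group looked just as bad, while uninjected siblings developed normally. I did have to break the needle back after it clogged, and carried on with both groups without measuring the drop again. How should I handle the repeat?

The reporter is unlikely to be responsible. My bet is that the rebroken needle delivered a much larger volume, since GFP alone was equally harmful, uninjected siblings were fine, and the same mRNA worked four times before. A wider, blunter tip also tears the yolk membrane, which could contribute to the bursting.

Repeat with the same batch and concentration and a fresh needle. Spin the mix at full speed for five minutes at 4°C and load from the top to reduce clogging. Calibrate in mineral oil over a stage micrometer to your previously successful volume, typically about 1 nL, which is a drop 124 micrometers across. A 160 micrometer drop is already over 2 nL, so judging by eye is risky. Measure again between groups, at the end, and after any clog, break or pressure change. Pull several spares so that it's easy to discard a bad needle, and check that the balance pressure isn't making the tip leak.

Inject about 50 embryos each with reporter and GFP at the one-cell stage, keeping uninjected siblings and a buffer-only group. Raise them at 28.5°C, record and remove damaged or unfertilized eggs at two to three hours, then score at shield, bud and 24 hours. Yolk leaking straight after injection points to a bad tip, while later stalling fits excess volume or RNA.

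If the problem returns at a measured volume, the controls will tell you why. Damage in the buffer group means checking tip shape and replacing the water and phenol red. If only the two RNA groups suffer, use fresh aliquots, recheck their concentrations and try half the dose. Only defects confined to the reporter group would make me suspect the construct. Truncated cadherins can act as dominant negatives, and excess full-length protein is also disruptive, so in that case titrate down. For Cdh2, you could also test a version lacking both EC2 through EC4 and the tail, to avoid gripping neighbors or competing for catenins.

Exclude Tuesday's injected embryos from your analysis, including the normal-looking survivors, because their dose is unknown.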